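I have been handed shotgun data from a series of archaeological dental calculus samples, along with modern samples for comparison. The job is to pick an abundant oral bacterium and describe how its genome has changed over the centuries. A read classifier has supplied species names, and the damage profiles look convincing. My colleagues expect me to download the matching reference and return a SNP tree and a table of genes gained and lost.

Reads from a species absent from the database tend to land on its nearest relative. That makes the classifier's names hypotheses, however deep the coverage. I keep thinking of *Candidatus* Tannerella abscondita, which is common in old calculus and passes for *T. forsythia*. It has neither prtH nor forsylisin, so it looks like a milder ancestor, although true *T. forsythia* already carried both in antiquity.

I need genomes built without a reference, then. I will assemble and bin every sample on its own, accepting completeness of 50% or more and contamination below 10%, and leaning on bins that meet 90% and 5%. For context I want the whole genus, with isolates and both old and recent metagenomic bins, since a cryptic relative may have no name.

Everything hangs on the next part. I will group the genomes with dRep at 95% average nucleotide identity and ask whether universal markers and species-derived markers both recover those groups as clades. A lone, poor bin will not persuade me. Groups at 93–95% that intermingle on the tree may need merging. Plotting quality scores alongside will tell me whether bad bins are simply attracting each other.

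After that I can choose references, one for each group, and let them compete for reads. Mixtures get flagged, samples that would not assemble get tentative labels, and each species gets its own SNP alignment. Surplus SNPs or recurring gaps will send me back to check identity, though gaps alone cannot decide it.

For the gene table, I will use one annotation pipeline, build a pangenome, and follow frequencies within species. A trend seen only after pooling reflects species sampling. Before calling anything a gain, I will look in relatives from other hosts, where its presence would point toward loss. Every absence needs a read-level check because repeats break assemblies, and ancient genes around 35% GC may elude both tests.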